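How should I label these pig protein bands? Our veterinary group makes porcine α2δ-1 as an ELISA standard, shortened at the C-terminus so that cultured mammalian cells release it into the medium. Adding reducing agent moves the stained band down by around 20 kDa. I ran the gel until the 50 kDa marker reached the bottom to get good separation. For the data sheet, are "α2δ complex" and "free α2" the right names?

Those names would claim a cleavage that you haven't shown. Reduction usually slows a single chain, so a faster band looks persuasive. However, soluble truncated human α2δ-1 from HEK293 cells speeds up by about this much while remaining mostly one chain. The reason is unknown, and similar porcine constructs also tend to be largely uncleaved.

What you need to learn is whether your lower band has really lost its C-terminal portion and the corresponding mass.

Start by calculating the mass of the δ portion in your construct. The truncated human version is about 11 kDa before glycans are added, but use your own boundaries.

Next, blot reduced and unreduced protein with an antibody that recognises pig δ, or against a C-terminal tag if you have one. An N-terminal tag would mark the big band in either case. C-terminal signal in the band you wanted to call "free α2" means that it contains uncleaved protein.

Use a shorter run this time. Tagged free δ appears around 25 kDa and would have left your last gel. Weak signal there, with strong signal up top, points to just a little cleavage.

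Then submit two portions of the same stock for linear-mode MALDI-TOF in sinapinic acid. Treat one with 10 mM DTT overnight at 4 °C, leave the other unreduced, and desalt both. Subtract one measured mass from the other, since glycans spoil any comparison with the sequence. A difference near zero supports one chain, while a δ-sized loss supports two.

Should the blot and masses disagree, repeat with denaturant, because incomplete reduction can conceal a cut. Neither readout gives an exact cleaved fraction.

For now, label the lanes "unreduced" and "reduced", give their apparent sizes, and state that these do not establish processing. Mostly uncleaved is the likely answer, but that expectation comes from few constructs, so your truncation and cell line need their own check.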